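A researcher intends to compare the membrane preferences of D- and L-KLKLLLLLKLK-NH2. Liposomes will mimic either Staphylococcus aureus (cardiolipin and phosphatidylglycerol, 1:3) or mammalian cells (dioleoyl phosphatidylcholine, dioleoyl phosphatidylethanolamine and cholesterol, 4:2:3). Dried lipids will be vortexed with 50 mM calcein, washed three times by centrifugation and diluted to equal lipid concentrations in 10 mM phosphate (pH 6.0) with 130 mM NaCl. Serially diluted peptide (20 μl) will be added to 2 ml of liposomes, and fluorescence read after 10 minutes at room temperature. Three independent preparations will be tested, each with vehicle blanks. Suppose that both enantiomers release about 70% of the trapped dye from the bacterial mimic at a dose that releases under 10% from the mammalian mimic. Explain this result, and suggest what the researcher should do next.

Calcein at 50 mM quenches its own fluorescence inside liposomes and brightens when it escapes, so the signal reports membrane leakage. Cardiolipin and phosphatidylglycerol are negatively charged and attract this lysine-rich peptide, whose leucines then insert into the bilayer. The mammalian mimic is essentially neutral and is tightened by cholesterol, so less peptide binds and inserts.

Both enantiomers therefore preferentially disrupt the bacterial mimic. Their similar behaviour fits a mechanism driven by charge and hydrophobicity, which mirror images share, with no sign of chiral recognition at this dose.

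Could the mammalian liposomes simply be harder to disrupt? Cholesterol does toughen them, but it does the same in real mammalian membranes, so this is part of the selectivity being modelled. These fluid bilayers will still dissolve readily in Triton X-100, the usual way to define 100% release.

Next, the researcher should use the full dilution series to compare the concentrations giving half-maximal release, then measure haemolysis and mammalian cell viability alongside S. aureus killing to see whether the preference holds in cells.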